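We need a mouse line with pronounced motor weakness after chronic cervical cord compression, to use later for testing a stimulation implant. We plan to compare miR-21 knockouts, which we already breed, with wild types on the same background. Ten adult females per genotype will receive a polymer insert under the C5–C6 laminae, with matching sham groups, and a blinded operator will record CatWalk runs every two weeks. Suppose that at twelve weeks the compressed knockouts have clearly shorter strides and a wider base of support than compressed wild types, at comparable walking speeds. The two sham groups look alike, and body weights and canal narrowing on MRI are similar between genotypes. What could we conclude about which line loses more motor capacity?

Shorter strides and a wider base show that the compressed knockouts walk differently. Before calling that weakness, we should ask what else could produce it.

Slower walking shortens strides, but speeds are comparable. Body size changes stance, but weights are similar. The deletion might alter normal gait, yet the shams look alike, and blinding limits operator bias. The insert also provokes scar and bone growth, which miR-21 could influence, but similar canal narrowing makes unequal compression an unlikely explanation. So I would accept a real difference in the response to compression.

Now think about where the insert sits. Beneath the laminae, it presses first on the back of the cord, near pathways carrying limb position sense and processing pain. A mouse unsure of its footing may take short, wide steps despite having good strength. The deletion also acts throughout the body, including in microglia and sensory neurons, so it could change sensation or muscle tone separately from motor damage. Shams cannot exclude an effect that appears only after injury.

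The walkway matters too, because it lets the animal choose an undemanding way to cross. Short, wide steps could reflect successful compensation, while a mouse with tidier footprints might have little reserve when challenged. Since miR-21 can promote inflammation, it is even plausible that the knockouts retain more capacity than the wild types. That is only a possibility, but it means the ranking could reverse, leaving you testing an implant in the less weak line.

What would a strong mouse be compensating for, and would it spoil our next test too? Pain is a serious candidate. An animal with tender paws may shorten its steps and spread its load, producing just these footprints. It might also release a grip bar early, so grip force alone could repeat the mistake. We need to measure sensitivity directly and test movement with little load on the paws.

Nothing stated tells us whether the deletion raises or lowers pain after compression. Guarding is therefore a possibility to be tested, but it would explain the gait without any extra weakness.

I would conclude that the knockouts walk more abnormally and that motor capacity cannot yet be ranked. Add blinded von Frey and tail flick testing alongside the gait sessions, then measure swimming speed and rotarod performance at twelve weeks, each against matched shams. Greater sensitivity with better swimming and rotarod would point to guarding in the knockouts and favour wild types for the implant. Poorer performance on both would support a true motor deficit. Keep rotarod training to the endpoint, since exercise might alter progression. I am confident that gait alone should not choose the line.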